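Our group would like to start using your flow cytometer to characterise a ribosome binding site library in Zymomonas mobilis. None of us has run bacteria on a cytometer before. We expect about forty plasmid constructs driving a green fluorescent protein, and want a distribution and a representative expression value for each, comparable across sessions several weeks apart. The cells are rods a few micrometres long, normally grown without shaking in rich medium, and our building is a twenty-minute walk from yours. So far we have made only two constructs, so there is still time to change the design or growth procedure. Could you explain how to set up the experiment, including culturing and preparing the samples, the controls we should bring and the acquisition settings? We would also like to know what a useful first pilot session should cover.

This should work well, provided the GFP gets oxygen to mature, which static cultures may not supply.

1. Use a fast-maturing protein such as superfolder GFP, keeping the backbone, promoter and start of the coding sequence identical.
2. Grow three colonies per construct in selective medium at 30 °C, with fixed volumes. Subculture and harvest at OD600 0.4 to 0.6.
3. Wash into 0.2 µm filtered PBS and shake in air for one to two hours. Carry samples over dark and on ice, then dilute to about a million cells/mL.
4. Bring buffer alone, an empty-vector strain and a bright reference construct every time, grown from frozen stocks.
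5. Use 488 nm excitation, a filter near 530/30, logarithmic scales and a side-scatter trigger. Collect 30,000 cells at low flow, below about 2,000 events per second.
6. Keep settings and gates fixed, and run calibration beads each session. Report histograms and background-subtracted medians in bead-calibrated units.

For the pilot, book two hours and bring both constructs and the controls. We should separate cells from debris, using a SYTO-stained aliquot if necessary, and get negative and bright cells on scale. Compare 0, 1, 2 and 4 hours of aeration and adopt the shortest giving a plateau. Include a dilution series to detect coincident events, then repeat another day before building the rest.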